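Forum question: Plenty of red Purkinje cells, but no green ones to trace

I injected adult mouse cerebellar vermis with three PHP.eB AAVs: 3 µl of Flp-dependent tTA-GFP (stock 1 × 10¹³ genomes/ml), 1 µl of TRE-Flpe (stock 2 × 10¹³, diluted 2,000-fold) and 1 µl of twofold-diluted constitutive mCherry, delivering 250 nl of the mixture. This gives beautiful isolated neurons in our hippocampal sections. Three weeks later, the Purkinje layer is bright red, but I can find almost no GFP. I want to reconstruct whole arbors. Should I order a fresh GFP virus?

Best answer: The bright red Purkinje layer shows that delivery worked, which points to your 2,000-fold driver dilution. GFP appears only after leaky Flpe recombines the tTA-GFP amplifier and starts positive feedback. That depends on genome copies, promoter activity and TRE leakiness, all of which differ between cell types. Purkinje cells need roughly 30–300 times more driver than hippocampal neurons, so keep your virus and change the ratio.

1. Calculate driver:amplifier as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Yours is (2 × 10¹³ × 1 ÷ 2,000) ÷ (1 × 10¹³ × 3), or 1:3,000. The Purkinje starting point is about 1:30.

2. Mix 3 µl of undiluted amplifier, 1 µl of 20-fold-diluted driver and 1 µl of your diluted marker. This gives 1:30 with the amplifier at 60% of the volume.

3. Bracket it with 1:10 and 1:100 by diluting the driver 6.7-fold and 67-fold. Change nothing else. Diluting the whole mixture reduces activation nonlinearly and can extinguish the labelling.

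4. Inject about 250 nl locally, with replicate mice for each ratio, and examine native fluorescence after three weeks. Retro-orbital delivery is not a useful substitute.

5. Count green cells among red Purkinje cells. Add driver if red is strong and green is scarce. If red is weak, investigate delivery or serotype.

6. Pick the ratio that gives separable arbors slightly away from the centre, where density peaks.

At 1:30, expect very roughly one transduced Purkinje cell in ten to light up, sometimes just one or two per section, with spines visible without immunostaining. Some granular layer interneurons may appear, but essentially no granule cells. The cerebellar guidance has a thin evidence base, so let your pilot decide, and do not carry it over to Cre drivers, which can label more densely.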